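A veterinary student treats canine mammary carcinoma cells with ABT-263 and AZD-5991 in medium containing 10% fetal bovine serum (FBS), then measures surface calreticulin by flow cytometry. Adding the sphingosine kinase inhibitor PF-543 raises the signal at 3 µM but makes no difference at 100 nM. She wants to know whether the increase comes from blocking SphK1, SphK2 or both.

**1. Why is the usual inference, that micromolar dosing implicates SphK2, unsafe?**

Serum supplies the kinases' product, sphingosine-1-phosphate (S1P), so cells may keep receiving it despite complete SphK1 inhibition. Her result leaves the isoform unassigned.

**2. What should she run?**

She should titrate PF-543 in 5% delipidated FBS alongside ordinary FBS, using submaximal stimulation. Within each medium, she divides the combination's signal by the stimulus-only signal.

**3. What would enhancement at 100 nM mean?**

It would support SphK1 inhibition being sufficient there. Masking by S1P remains unproven, so she should check whether restoring S1P suppresses the enhancement.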